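A protease added outside cultured cells spares the protein that bacteria have injected into them. But it also spares protein in bacteria that the cells have swallowed. A line that seems to receive more injection may simply swallow more.

Similarly, nitrite is used to track benzene breakdown by microbes. In heavily diluted cultures it can rise before any benzene goes, probably because other community members feed on vitamins. Each signal has a second source, credited to the first.

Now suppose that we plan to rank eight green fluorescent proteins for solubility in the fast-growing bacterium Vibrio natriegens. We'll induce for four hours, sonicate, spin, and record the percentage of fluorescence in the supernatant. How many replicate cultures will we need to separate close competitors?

Ask first what else feeds that percentage, because replication won't remove a second source. Our counterpart to the swallowed bacteria is aggregated protein that still glows. In E. coli, sonication can move it into the supernatant, probably by breaking it up. We could get beautifully precise ties between good and bad proteins.

Labs disagree about this, and our host is different, so run a pilot. Split three cultures per protein, including soluble mEGFP. Sonicate one half, and rock the other for 15 minutes in the mild detergent B-PER, at 4 mL per gram. Spin both above 20,000 × g. If mEGFP extracts fully both ways, distrust candidates that need sonication, and rank by the fraction that detergent extracts. Then set your replicate number from the scatter in that fraction.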